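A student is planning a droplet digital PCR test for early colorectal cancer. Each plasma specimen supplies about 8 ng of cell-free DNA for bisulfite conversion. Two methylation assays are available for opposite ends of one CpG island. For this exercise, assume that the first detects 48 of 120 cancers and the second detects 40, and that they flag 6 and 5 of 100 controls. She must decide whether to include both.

Question 1. How many cancers should she expect the pair to detect?

She should expect about 65. Answering 48 assumes that a shared methylation state guarantees shared detections. But fragmentation separates the island's ends, and conversion makes its strands separate templates. When tumor copies are few, one target can reach the reaction while the other is absent, and droplets cannot count an absent molecule.

Begin with independence, using counts a and b among N cases: U = a + b − ab/N = 48 + 40 − 16 = 72. Patients who shed more tumor DNA tend to be positive in both assays, so discount modestly. With M as the larger count and k near 0.7, the forecast is M + k(U − M) = 48 + 0.7 × 24, or about 65.

Question 2. How should she combine the assays, and at what cost?

She should use short amplicons, on opposite strands where practical, and run both on every specimen. Either signal makes the island positive. She keeps the stronger signal and counts the island once in any panel score.

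False positives accumulate under this rule. For controls, U = 6 + 5 − 0.3 = 10.7, and the forecast is 6 + 0.7 × 4.7, or about 9. Specificity would fall from 94% to roughly 91%.

Question 3. What must she check before committing?

The starting k comes from limited urine evidence, and a particular pair may be largely redundant or effectively independent. She should pilot real plasma, because cell line DNA fragments differently. From the observed combined count C, she estimates k = (C − M)/(U − M) and bootstraps patients for an interval. If the added cancers justify the added false positives, she keeps both and rechecks the panel threshold against her target specificity. Patchy methylation, strand effects or assay error could also produce a gain. If repeating one assay on a fresh aliquot adds as many cases, that supports sampling.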